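A hasty reader of a brain blot may call an entire band secreted amyloid precursor protein. However, the full-length protein runs almost alongside it, and an antibody against a domain they share reports both, overstating secretion.

Similarly, a lipid-linked oligonucleotide in plasma elutes at albumin's size, suggesting that albumin carries it. The peak can survive without albumin, possibly because another protein of that size binds it. Neither position establishes identity.

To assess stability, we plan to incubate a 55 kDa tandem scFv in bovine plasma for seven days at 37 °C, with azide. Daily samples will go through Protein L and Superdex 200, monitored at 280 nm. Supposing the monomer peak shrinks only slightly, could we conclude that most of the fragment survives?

That conclusion would rest on location, where unrelated molecules add together. A steady plasma contribution, like the full-length precursor on the blot, would prop up the signal and exaggerate survival.

Although listed as not binding bovine immunoglobulin, Protein L can deliver IgG, albumin–product complexes and a 50 kDa kappa species that tracks the monomer.

1. Process plasma without added fragment alongside the samples.
2. Pass neutralized eluates over Protein G to trap IgG. Keep the flow-through, since the product lacks Fc, and check recovery.
3. After sizing, compare nonreduced and reduced fractions on silver-stained gels. Remaining kappa dimers should shift to 25 kDa.
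4. Judge survival from the reduced 55 kDa band, confirmed and quantified by a product-specific blot.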